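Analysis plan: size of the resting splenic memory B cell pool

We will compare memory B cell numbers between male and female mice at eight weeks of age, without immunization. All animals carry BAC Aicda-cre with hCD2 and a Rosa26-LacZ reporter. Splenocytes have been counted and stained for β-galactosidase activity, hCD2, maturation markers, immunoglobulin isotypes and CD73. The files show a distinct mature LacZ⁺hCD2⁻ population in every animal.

First, divide each mouse's labeled fraction of transitional T2 cells by its labeled fraction of mature non-germinal-center cells. Given steady labeling and equal survival, this approximates the share labeled during development. Such cells mature into LacZ⁺ naive cells, pass a CD93⁻ gate and can outnumber memory. Reports vary, so we will check this locally.

We will count LacZ⁺hCD2⁻ cells as memory only if they are also class-switched or, tallied separately, IgM⁺CD73⁺ outside the marginal zone gate. We accept and will report the loss of marker-negative memory.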